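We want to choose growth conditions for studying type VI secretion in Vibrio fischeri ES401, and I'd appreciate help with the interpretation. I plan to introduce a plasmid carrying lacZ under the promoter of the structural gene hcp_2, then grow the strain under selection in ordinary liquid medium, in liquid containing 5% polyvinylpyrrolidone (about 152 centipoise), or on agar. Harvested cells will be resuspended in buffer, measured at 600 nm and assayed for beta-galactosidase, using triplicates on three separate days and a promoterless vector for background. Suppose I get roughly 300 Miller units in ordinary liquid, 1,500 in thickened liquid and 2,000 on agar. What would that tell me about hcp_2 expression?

A Miller unit divides enzyme activity by turbidity, so each material needs considering for its effect on both. Polyvinylpyrrolidone raises the refractive index, slows pelleting and can bind small aromatic compounds such as nitrophenol. Resuspension in buffer removes most of it, however, and cells lost during harvesting disappear from both measurements. Clumps or scraped agar could disturb the optical density, but it would have to be underestimated fivefold to explain the result in thickened liquid. That is implausible for an evenly resuspended sample.

The plasmid and antibiotic are common to all conditions, and the promoterless vector measures background activity. Copy number can still vary with growth state, while stable beta-galactosidase accumulates in slowly growing cells. These effects could account for the modest gap between 1,500 and 2,000, particularly as colonies contain cells of mixed ages, but are unlikely to produce the whole five- to sevenfold rise.

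The polymer might also act on cells chemically or osmotically. Yet it is not a useful nutrient, and long chains add little osmolarity to a salty medium. A similar response on chemically unrelated agar supports a response to the physical environment.

Provided the background is small, the result indicates that hcp_2 promoter activity is about fivefold higher in thickened liquid and about sevenfold higher on agar than in ordinary liquid. Both are sensible conditions for studying type VI secretion, with ordinary liquid as the low-expression comparison. Secretion itself would be established by an Hcp export or killing assay.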